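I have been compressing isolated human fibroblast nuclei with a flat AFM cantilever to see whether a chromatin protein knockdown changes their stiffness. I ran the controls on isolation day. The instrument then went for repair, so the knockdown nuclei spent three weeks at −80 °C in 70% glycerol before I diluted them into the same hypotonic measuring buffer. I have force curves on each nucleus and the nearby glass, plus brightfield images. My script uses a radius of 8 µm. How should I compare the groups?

Nuclei stored this way can remain at less than half their fresh volume after dilution, and smaller nuclei tend to give higher apparent moduli. Your groups may therefore differ through storage alone, despite sharing a buffer.

The essential step is to match storage history. Measure fresh knockdown nuclei, or freeze controls identically. Ideally, split both preparations and measure at least 20 nuclei per condition, keeping the delay after thawing constant.

Next, drop the fixed radius. For each nucleus, average the long and short axes and halve the result to get R. Obtain height h from the difference between contact positions on nucleus and glass. Fit a two-plate model with adhesion, using √(R(2R − h)) as the adhesive contact radius. Compare at equal indentation and frequency, and plot modulus against R.

Refitting cannot rescue the unmatched comparison. Apparent modulus goes roughly as R^−2.2 across cell lines, so losing a quarter of the width could double it. That is only an extrapolation, which your fresh and frozen controls will let you check.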